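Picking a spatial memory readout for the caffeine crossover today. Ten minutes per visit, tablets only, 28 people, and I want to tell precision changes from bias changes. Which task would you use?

I'd use delayed recall of a dot in a circle: show a dot, remove it, and have people tap where it was. Responses drift roughly towards the diagonals and outer part of the circle, so repeating locations lets you separate that bias from scatter.

1. Use 16 locations (two angles per quadrant at two radii), five times each, shuffled. Keep the angles about 15 degrees from the horizontal and vertical axes, and jitter them slightly to discourage learning.
2. Show the dot for 500 ms, mask for 250 ms, then wait three seconds. Eighty trials take about eight minutes, leaving time for practice and ten taps on visible dots, since caffeine can affect tremor.
3. Have people hold a home button until prompted, so they can't hover over the target. Keep the tablet, hand and posture constant.
4. Score bias as mean signed error along each location's average drift direction, estimated from the other participants across both visits, since the pull needn't be towards one centre per quadrant. Score precision from the pooled scatter around each location's mean error.

Noisier memories also tend to lean more on categories, so check whether any bias change exceeds what the precision change predicts. With 28 people, you have 80% power for a standardised paired effect of about 0.55, so stick to one delay and give a practice run at screening.

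If memory load is the real interest, use recall of one of four coloured dots on a ring, though swap errors complicate the fitting.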